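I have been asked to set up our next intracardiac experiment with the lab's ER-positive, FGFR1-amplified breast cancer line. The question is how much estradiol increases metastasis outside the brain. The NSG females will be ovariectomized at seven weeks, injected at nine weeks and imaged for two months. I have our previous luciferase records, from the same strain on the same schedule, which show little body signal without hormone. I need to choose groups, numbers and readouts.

My first thought is to use the unsupplemented mice as a low-growth comparator and size the experiment from our records. Is there any reason those records would not carry over?

They could mislead me if the recipients were more than a year old. Aged hosts can support widespread metastases from this sort of line without estradiol, even after ovariectomy, and I would then have to prepare for heavy systemic disease and age-related deaths. But these mice are injected at nine weeks and finish at about four months. They are young throughout, just like the animals in our records. The usual design is right, and I will go ahead with it.

First, I will ovariectomize all the mice and randomize them to estradiol or placebo. Both groups will get the same cell dose from the same preparation, and I will image soon afterward to confirm that the cells reached the arterial circulation.

For numbers, I will run the ordinary power calculation on log body signal, using the variability in our records and the smallest difference we care about. I will add our normal allowance for failed injections and procedural losses.

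I will image weekly with separate head and body regions. A quiet body does not guarantee a clear brain, since some young ovariectomized mice still develop lesions there. A signal will count as growth only if it rises over time and exceeds the background of a tumor-free mouse.

Our standard humane endpoints will apply, with particular attention to tumor burden and urinary problems in the estradiol group. At necropsy I will image organs ex vivo and have spaced brain sections scored blind.

Finally, I will compare body burden between groups at a prespecified time. I expect little extracranial growth on placebo, and I will report the difference as the effect of estradiol in young ovariectomized mice.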